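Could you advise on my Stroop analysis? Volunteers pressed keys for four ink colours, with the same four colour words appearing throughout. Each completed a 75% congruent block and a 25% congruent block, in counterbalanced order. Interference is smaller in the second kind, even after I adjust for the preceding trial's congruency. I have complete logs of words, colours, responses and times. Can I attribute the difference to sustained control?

Not yet. Each word retrieves the response made when it last appeared, often several trials back, which your adjustment misses. Needing that response again speeds people up, and your 75% block gives congruent trials most of those matches. That can create the entire effect without control or accumulated contingency learning.

1. In the unfiltered logs, locate each word's latest earlier occurrence within participant and block, in any colour.
2. Set `match` to +0.5 if the response then equals the one required now, and −0.5 otherwise.
3. Remove first appearances and trials with an error on the current trial, previous trial or last occurrence.
4. If block position moderates the effect, analyse first blocks separately.
5. Fit a multilevel response time model with `congruency * block_type`. Add `match` on identical trials, and compare the interaction and its confidence interval.

If the interaction vanishes, retrieval suffices. If some remains, your design cannot tell control from contingency learning. Findings differ between labs, so check whether yours shrinks by the amount your proportions predict, about two thirds of the matching benefit.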